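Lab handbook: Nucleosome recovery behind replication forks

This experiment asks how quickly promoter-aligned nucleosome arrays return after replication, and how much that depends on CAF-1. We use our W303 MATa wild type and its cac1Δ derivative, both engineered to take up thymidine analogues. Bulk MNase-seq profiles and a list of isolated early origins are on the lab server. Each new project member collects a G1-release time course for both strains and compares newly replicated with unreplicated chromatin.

Most people would first release both strains into 50 μM EdU. Wild type tolerates this, but in cac1Δ it can activate the checkpoint and severely impede S phase. You would be comparing stressed with unstressed cells, however late you harvested. Label both strains by density instead.

1. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is uniformly heavy. Isotopes preserve DNA chemistry, and the deuterium helps short fragments separate.
2. Arrest with alpha factor for 90 minutes in heavy medium to synchronize the cells.
3. Filter, wash and hold for 60 minutes in light rich medium with alpha factor, so that light precursors accumulate before replication.
4. Wash and release into light medium at 23°C without EdU. Replicated DNA becomes heavy-light.
5. Fix about every five minutes from 33 to 60 minutes, then at 80 to catch recovery. Adjust to your strains' timing.
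6. Digest with MNase to obtain nucleosomal fragments, purify the DNA and load it into CsCl (1.4 g per gram of Tris-EDTA).
7. Band the DNA in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
8. Collect about 20 fractions. Dialyse and sequence heavy-light and heavy-heavy DNA, giving each digest its own unreplicated reference.
9. Confirm that early heavy-light reads peak at origins and spread similarly in both strains. Because firing is stochastic, estimate DNA age as the one-sided distance from isolated origins containing half the reads, divided by 1.6 kb/min.
10. Compare promoter-aligned peaks between fractions, and confirm spacing changes with dinucleosome lengths.

Expect roughly 6-fold enrichment, against EdU's 20-fold, and no DNA younger than about five minutes, when wild-type recovery is nearly complete. Evidence for the EdU problem is qualitative and limited to cac1Δ. Before trying lower doses, pulse-chases or other assembly mutants, compare S-phase progression and checkpoint activation with and without label.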